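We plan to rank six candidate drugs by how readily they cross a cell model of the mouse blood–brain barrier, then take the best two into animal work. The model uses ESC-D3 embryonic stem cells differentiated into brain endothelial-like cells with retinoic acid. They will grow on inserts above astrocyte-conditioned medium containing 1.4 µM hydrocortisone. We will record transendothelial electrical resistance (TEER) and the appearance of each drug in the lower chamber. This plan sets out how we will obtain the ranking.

Resistance across these cells takes about a week to develop. It is below half its final value on day 3 after seeding and levels off at roughly 400 Ω·cm² around day 7. Dosing at 48 hours, as in many human induced pluripotent stem cell models, would test an unfinished barrier, where leakage between cells could earn a poorly penetrating drug a place in the animal work.

**Preparation.** We will coat inserts with 80 µg/mL collagen IV and 20 µg/mL fibronectin, which gives about twice the resistance of laminin-511, and seed 1 × 10⁶ cells/cm². We will include 10 µM all-trans retinoic acid during endothelial differentiation and on the inserts, since resistance reaches only about 100 Ω·cm² without it. Medium will be changed daily.

**Monitoring.** Each day we will subtract the resistance of a coated, cell-free insert from each reading and multiply by membrane area. No batch will be discarded for low readings in the first three days.

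**Timing.** All six drugs will be tested together on day 7 or 8, once TEER has stopped climbing. Any rescheduling must stay within days 5–10. Only inserts reading at least 300 Ω·cm² will be dosed. If a batch levels off below that, we will check retinoic acid, coating and seeding and prepare another.

**Leakage.** Sister inserts will receive fluorescein. This routine gives a low permeability, around 2 × 10⁻⁵ cm/min, although it has not been set against 48-hour transport assays or other cutoffs.

**Calculation.** Apparent permeability will be (dQ/dt)/(A × C₀), where dQ/dt is the rate at which drug accumulates below, A is membrane area and C₀ is the starting concentration above.

**Selection.** We will rank the drugs by mean permeability across qualifying inserts on the plateau and advance the top two.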